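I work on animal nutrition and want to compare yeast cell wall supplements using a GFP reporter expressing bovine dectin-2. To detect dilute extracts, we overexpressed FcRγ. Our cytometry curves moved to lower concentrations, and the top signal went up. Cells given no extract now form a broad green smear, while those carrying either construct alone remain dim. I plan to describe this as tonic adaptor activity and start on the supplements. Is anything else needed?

First find out whether the smear is a binding response. Your cultures supply their own glycans, and additional FcRγ can make weak recognition of them visible. That is the likeliest explanation, but the evidence is thin and may not carry over to the bovine receptor.

Split the cells into normal medium, 25 mM mannose as competitor and 25 mM galactose as control. Maintain them for about 48 hours, since a brief treatment leaves old GFP behind, then mock-stimulate for 16 hours in the same media. If only mannose lowers fluorescence, and it leaves an unrelated pathway such as dectin-1 intact, report likely self-recognition. You will not know whether cells or serum supply the ligand, and leftover signal need not be tonic.

Then decide which line should test the supplements. Despite its lower EC50 and higher peak, the sensitized one may blur concentrations together. Titrate both, collecting about 100,000 cells each across ten doses. Calculate mutual information between dose and binned GFP, maximize it over dose probabilities, and extrapolate subsampled estimates against 1/N to zero, where N is cell number. Prefer the line that transmits more bits.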